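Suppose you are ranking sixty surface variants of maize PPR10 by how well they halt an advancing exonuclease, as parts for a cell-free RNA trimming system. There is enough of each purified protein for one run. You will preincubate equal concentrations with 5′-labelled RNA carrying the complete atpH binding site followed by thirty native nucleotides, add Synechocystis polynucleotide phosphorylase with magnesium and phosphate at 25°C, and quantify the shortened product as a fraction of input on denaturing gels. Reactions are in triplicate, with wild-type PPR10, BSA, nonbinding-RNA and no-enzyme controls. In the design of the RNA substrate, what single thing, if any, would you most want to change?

We need the RNA to bind PPR10, let the nuclease start, and leave a product that reports where it stopped. Polynucleotide phosphorylase moves from 3′ to 5′, so our label survives on the protected fragment. Thirty downstream nucleotides should provide room to load and an easily resolved change in length.

Could the native sequence stop the enzyme by itself? A stable terminal hairpin would argue for adding a poly(A) tail. But the atpH leader is, as far as we recall, AU-rich, with modest pairing between the binding site and the ribosome-binding region that PPR10 opens on binding. The tail should therefore be accessible, and our BSA control will expose any intrinsic pauses. The nonbinding-RNA and no-enzyme controls cover nonspecific inhibition and contaminating nucleases.

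Our strongest worry is that the complete site binds too well. If surface substitutions leave recognition intact and the complexes outlast the reaction at 25°C, many variants could tie with wild type, tempting us to shorten or mismatch the site. Yet full occupancy does not guarantee a successful block. An advancing enzyme can capture RNA as the edge of the complex frays, and variants that yield will give less product, though results differ between laboratories on whether a tail lets this enzyme run through a bound protein. Weakening the site would mix those failures with RNA that was never bound, and could remove the very contacts the enzyme meets. We would risk spending our only run ranking affinity for a site we do not intend to use. If several variants convert nearly all the intact substrate into trimmed product, that tie is a useful result for choosing parts.

Measuring product against input also means that neither complete degradation nor failure to digest can masquerade as good trimming. We may be unable to separate the very best variants, but there is little risk that this substrate will make a poor barrier look good. We would leave the RNA unchanged and run the comparison as planned.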